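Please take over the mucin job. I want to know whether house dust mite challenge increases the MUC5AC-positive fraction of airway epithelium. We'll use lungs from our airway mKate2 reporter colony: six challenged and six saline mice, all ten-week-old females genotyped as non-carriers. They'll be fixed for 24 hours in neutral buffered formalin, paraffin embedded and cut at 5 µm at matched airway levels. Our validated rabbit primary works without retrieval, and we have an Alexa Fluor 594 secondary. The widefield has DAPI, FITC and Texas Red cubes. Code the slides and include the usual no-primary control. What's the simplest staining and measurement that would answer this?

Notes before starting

The colony name makes me pause, because mKate2 would show through the Texas Red cube alongside Alexa Fluor 594, in the very epithelium I need to score. But all twelve mice are genotyped non-carriers, so they have no reporter to fluoresce. I have no reason to change the secondary.

Formalin adds autofluorescence, and house dust mite brings in eosinophils, which glow and can bind conjugates nonspecifically. That could favour the challenged group if I measured whole fields. Most of those cells, like the red cells and elastin, lie beneath the epithelium, though, and packed mucin granules should be far brighter than background in red. An epithelial outline and the planned no-primary control cover this.

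Aqueous fixation and processing can also wash away luminal mucus. That would matter for measuring plugs, but I need intracellular MUC5AC, which survives well. The primary is validated without retrieval, and an anti-rabbit secondary avoids the mouse-on-mouse problem in inflamed tissue. Challenge will probably thicken the epithelium too, but dividing by epithelial area gives the requested fraction, and matched levels handle the normal decline in goblet cells along the airway.

I'm confident the straightforward version will answer this. I'll dewax, rehydrate, block, apply the primary at its validated dilution, follow with the 594 secondary and DAPI, and mount, running the coded slides and no-primary control together. I'll image about five airways per mouse at the matched levels, choosing them in DAPI and collecting Texas Red at one unsaturated exposure.

On each image I'll trace the epithelium from its base to its apical surface, leaving out the lumen, and apply a single threshold set above the no-primary background. Summed positive area divided by summed epithelial area gives one percentage per mouse. Then I'll break the code, plot all twelve values, and compare six against six with Welch's test, reporting the difference and its confidence interval. Everything needed is already on hand, so I'll stain as soon as the sections are cut.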